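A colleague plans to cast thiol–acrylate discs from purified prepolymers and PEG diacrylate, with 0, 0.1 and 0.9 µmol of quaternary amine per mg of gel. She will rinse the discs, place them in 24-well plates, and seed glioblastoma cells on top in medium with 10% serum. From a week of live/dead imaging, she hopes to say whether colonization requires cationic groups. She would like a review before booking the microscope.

The plan needs a second set of discs that are dialyzed and disinfected with ethanol after curing. With rinsing alone, she should expect good colonization at the highest charge and poor colonization on the other two formulations. That looks like a requirement for charge, yet treated neutral gels carry about as many live cells at a week as highly charged ones. Treatment raises the neutral count roughly tenfold, helps weakly charged gels somewhat less, and adds nothing at high charge. Purifying the prepolymers is no substitute.

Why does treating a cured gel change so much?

The cause is unknown. Unbound polymer or solvent might be washing out, or the gel itself might be altered. Neither dialysis nor ethanol has been shown to suffice alone, so she should use both.

She should cast from sterile ingredients and divide all three formulations into rinsed and treated sets. The treated discs are dialyzed in water for several days and then spend 1 hour in 70% ethanol. Every disc gets three PBS washes and 1 hour in medium at 37°C. She should seed both sets in one run, with plastic controls, count live and dead cells on days 3 and 7, and record cell shape. The key result is the gap between charged and neutral discs within each set.

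Even treated discs will trail plastic at a week. Cells on weakly charged gels spread early but are mostly round by then, and highly charged gels carry more dead cells after treatment. These expectations come from one glioblastoma line and one gel family, and the paired sets will show whether hers agree.

If the gap persists, she should report that it survives this treatment, without calling the discs residue-free. If it closes, she should conclude that her cells colonize treated gels without charge, and treat all discs in later comparisons.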